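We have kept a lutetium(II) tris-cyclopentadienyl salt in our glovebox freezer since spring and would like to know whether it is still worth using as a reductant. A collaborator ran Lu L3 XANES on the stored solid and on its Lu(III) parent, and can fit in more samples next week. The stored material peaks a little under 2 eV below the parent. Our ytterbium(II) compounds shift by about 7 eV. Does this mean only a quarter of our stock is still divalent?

No, because the ytterbium scale does not transfer. Yb(II) gains a 4f electron, but lutetium's 4f shell is already full. Its extra electron occupies 5d, and about 2 eV is the whole expected shift.

To check integrity, ask for the stock, the parent and an equal mixture, measured identically with a simultaneous foil. Specify vacuum, an unfocused beam and no more than 100 K, so that beam damage is less likely to be mistaken for aging.

Differentiate each normalized spectrum twice with respect to energy, using one grid and the gentlest common smoothing that gives repeatable parent curves. Look 2–3 eV below the parent's absorption maximum for a small, separate minimum. It marks a shoulder that is lost on reduction, and it should persist more weakly in the mixture.

If both controls show it and equally clean stock data do not, the stock is mostly Lu(II). A weak minimum signals trivalent material, and one that deepens with successive scans points to oxidation during measurement. Treat the answer as qualitative unless you calibrate with several known mixtures.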